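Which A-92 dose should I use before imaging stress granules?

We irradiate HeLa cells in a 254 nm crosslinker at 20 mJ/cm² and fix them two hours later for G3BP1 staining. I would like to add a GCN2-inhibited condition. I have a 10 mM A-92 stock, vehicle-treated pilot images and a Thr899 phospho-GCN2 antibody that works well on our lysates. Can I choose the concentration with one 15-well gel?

Use the lowest concentration that stops UV from increasing phospho-eIF2α (Ser51) and does not increase it in unirradiated cells. Accept it even with a dark Thr899 band. Autophosphorylation can outlast substrate phosphorylation under A-92, so relying on your current antibody may suggest that the drug failed, or drive you to a dose that provokes the very response you want to block.

Twelve samples will fit on your gel. Treat pairs of dishes with 0, 1.25, 2.5, 5, 10 and 20 µM, keeping DMSO constant. Irradiate one of each pair exactly as for imaging, and lyse both after two hours with the drug present. The unirradiated partners are essential, since other kinases also target Ser51 and these lanes expose stress from the drug itself.

Blot for phospho-eIF2α, total eIF2α and a loading control. With R as the phospho/total ratio, work out the following at each concentration:

Response left = (R[UV + A-92] − R[DMSO only]) / (R[UV + DMSO] − R[DMSO only]).

Read upward from the lowest dose and stop at the first value near zero whose unirradiated partner does not exceed DMSO alone. If the signal climbs again at the top, you have probably overshot. The window can be as narrow as a few fold.

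Next, confirm that depleting GCN2 suppresses the Ser51 response and gives similar images. Should your treatment also activate PERK, PKR or HRI, use the ratio in irradiated, depleted cells as the target. Some granules and translation arrest can remain after UV even with GCN2 depleted, so seeing granules is no reason to increase the dose.

Experience with A-92 differs among labs, and this range has only limited support from another cell line. Check the pattern in your HeLa cells before booking the microscope, and start afresh if you switch inhibitors.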